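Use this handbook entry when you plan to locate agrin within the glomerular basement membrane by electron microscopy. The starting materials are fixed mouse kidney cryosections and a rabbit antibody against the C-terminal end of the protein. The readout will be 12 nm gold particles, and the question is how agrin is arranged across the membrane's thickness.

1. Put unconjugated goat anti-rabbit IgG between the primary and the gold, washing before and after. Without this bridge, the antibody gives very sparse gold in mouse glomerular basement membrane, despite clear fluorescence.
2. Detect with 12 nm anti-goat gold at 1:15 for two hours, since the particles must now recognize the bridge.
3. Block and dilute with IgG-free bovine serum albumin throughout. Avoid goat serum, whose IgG binds the conjugate.
4. Never infer scarce agrin from sparse unbridged gold. Map the protein on bridged sections, which show its two layers.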